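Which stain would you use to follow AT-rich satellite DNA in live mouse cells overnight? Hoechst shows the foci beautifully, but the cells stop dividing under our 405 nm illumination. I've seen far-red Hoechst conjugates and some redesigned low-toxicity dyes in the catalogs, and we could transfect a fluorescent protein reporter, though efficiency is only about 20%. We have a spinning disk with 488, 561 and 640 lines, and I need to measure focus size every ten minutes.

I'd use a far-red Hoechst conjugate such as SiR-DNA on the 640 line. It keeps Hoechst's AT-binding core, so mouse chromocenters should stand out, though contrast may be lower. Start at 100 to 250 nM, load for one to two hours, and leave it in the medium. Keep the dose low, because these conjugates can still cause DNA damage and G2 arrest.

For the first night, I'd do the following:

1. Try 100, 250 and 500 nM, with an unstained well and a stained well that sees no laser. Compare divisions by transmitted light to separate dye toxicity from light damage.
2. Use a 60x or 100x objective, low laser power, 100 to 200 ms exposures and steps of 0.3 to 0.5 µm. Hold focus with the hardware autofocus, and keep temperature, humidity and CO2 steady.
3. Image a spare well, add ordinary Hoechst, and image it again to confirm that the same foci appear. Do this for any redesigned dye too, since changes to the binding core can remove the AT preference or possibly even reverse it.

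If the signal is weak or patchy, suspect efflux. Verapamil at 1 to 10 µM often helps, but needs its own division control. SPY555-DNA on the 561 line is another option, subject to the same checks.

If every usable dose slows division, switch to a fluorescent TALE against major satellite, which is also the better choice if you need true sequence specificity. Your 20% efficiency is plenty for multiposition imaging if you pick dim cells. I'd avoid MeCP2 and HP1 reporters here, because overexpression can alter the chromocenters you are measuring.

Measure size in 3D with a threshold relative to each focus's intensity above the nucleoplasm, so that dye uptake or bleaching doesn't look like growth or shrinkage. Keep the foci unsaturated, and track their number and total volume too, since they fuse and reorganize through the cell cycle.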